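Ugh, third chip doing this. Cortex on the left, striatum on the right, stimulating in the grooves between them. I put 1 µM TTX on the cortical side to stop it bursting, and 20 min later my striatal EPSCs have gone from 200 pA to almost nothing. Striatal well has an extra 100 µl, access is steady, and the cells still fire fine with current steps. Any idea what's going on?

TTX is probably blocking the axons where you stimulate. The extra 100 µl opposes entry, but may not keep it out of grooves packed with axons, especially as levels equalise. Normal striatal firing only shows that little has reached that chamber.

- Wash out the cortical side three or four times, keeping the striatal level higher. Recovery over roughly 30 to 60 minutes implicates TTX.
- If nothing recovers, run a chip with vehicle alone at 0.05 Hz to check for rundown.
- Next time, quiet the cortex with 10 µM NBQX plus 50 µM D-AP5 (or CNQX plus CPP, 50 µM each), which spare conduction. Keep the striatal level about 2 mm higher and check isolation with dye first, since leakage would also block your EPSCs. Cortical bursts should stop while EPSCs persist.

If you need TTX, try stimulating nearer the striatal exits and maintain the height difference, particularly if you're perfusing. This may not be enough, so test one chip first.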